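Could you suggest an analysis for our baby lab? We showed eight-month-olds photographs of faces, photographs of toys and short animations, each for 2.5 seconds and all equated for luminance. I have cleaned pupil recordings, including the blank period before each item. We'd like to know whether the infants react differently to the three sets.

Use each trial's baseline-corrected mean across the entire 2.5 seconds. People often skip the opening second as light reflex, but with equated luminance, categories can already differ by 350-500 ms, and a short-lived constriction would be lost.

Then regress diameter on time at about 400-650 ms, comparing slopes within each baby, to catch dips that cancel in the mean. Those times come from sparse adult evidence, so set yours from infant pilot traces.

Before crediting recognition for any difference, test unrecognisable control images with matching colour, contrast and spatial frequency.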